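Picture a 96-well plate of Arabidopsis seedlings, waiting three extra days for its turn in a dark recording chamber. Their daily rhythms will come out weaker and later than those of seedlings recorded promptly. Is it age, or confinement? We don't know. The general point is that, for anything alive, waiting is itself a treatment.

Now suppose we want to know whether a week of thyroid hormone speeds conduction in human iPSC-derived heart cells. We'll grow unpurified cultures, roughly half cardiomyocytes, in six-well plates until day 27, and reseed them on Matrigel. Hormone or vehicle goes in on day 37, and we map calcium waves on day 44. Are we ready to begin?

We have a wait too, tucked in ahead of the experiment proper, and its effects may travel with the cells. The six-well plate is our seedling plate, and conduction is our rhythm. As it happens, these cultures tend to regroup into poorly connected clumps when dissociated after about day 20. That cause is also unknown. Both groups could conduct so erratically that we would miss a real benefit of the hormone.

The botanist records straight after transfer, but we can't, because our sheets need at least 10 days to recover. What we must limit is the age at dissociation, which matters quite apart from the age at recording. So bring reseeding forward to days 12–18, say day 15, for both groups. Let the cells age on that same Matrigel, add hormone on day 37, and map on day 44.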